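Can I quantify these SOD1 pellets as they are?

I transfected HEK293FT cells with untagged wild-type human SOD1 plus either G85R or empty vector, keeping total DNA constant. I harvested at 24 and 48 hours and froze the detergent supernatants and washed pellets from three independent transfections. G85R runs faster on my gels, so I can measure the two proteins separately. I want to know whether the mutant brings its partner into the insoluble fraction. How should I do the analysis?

Best answer: Yes, the ordinary pellet comparison suits your experiment.

That comparison misleads when the partner becomes insoluble unaided. The engineered monomer F50E/G51E does this. Although it folds almost normally when purified, it pellets about as heavily as A4V after 48 hours of overexpression in these cells, and the diffuse appearance of its human fluorescent fusions gives no warning. A YFP tag can also make wild-type SOD1 less soluble.

Your partner is wild type and untagged. It barely pellets on its own, so you can go ahead with the samples you have.

1. Dissolve each pellet in SDS sample buffer, and record what proportion of each pellet and supernatant you load.
2. Run matching G85R and empty-vector samples on the same gel. Probe for SOD1, keeping the bands within the detector's linear range.
3. Measure the wild-type band, subtract the local blot background, and divide by the proportion loaded to get the signal for the whole fraction.
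4. Calculate the aggregation index as pellet signal divided by supernatant signal. Do this for G85R too, so you know whether the mutant aggregated.
5. Compare the wild-type index with and without G85R, separately at 24 and 48 hours. The proteins can influence each other differently over time, so do not pool the harvests.
6. Plot the result from each independent transfection.

A reproducible increase means that G85R shifts wild-type SOD1 into the insoluble fraction, which answers your question. If G85R pellets and the wild-type index stays flat, report no detectable shift under these conditions. A later claim that both proteins occupy the same aggregates would need separate evidence of association, because distinct particles can land in one pellet.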